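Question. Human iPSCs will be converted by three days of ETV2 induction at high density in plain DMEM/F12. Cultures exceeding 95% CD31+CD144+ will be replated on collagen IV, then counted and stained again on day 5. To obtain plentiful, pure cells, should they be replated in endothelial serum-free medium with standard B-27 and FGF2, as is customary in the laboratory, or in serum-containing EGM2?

Model answer. Heavy carryover of stem cells might seem a danger, but only highly pure cultures go forward. A supplemented medium is also entering a forced conversion protocol, where seemingly supportive additions can reduce the share of cells that switch fate. Standard B-27 contains insulin, which can lower purity during ETV2 induction, although the mechanism is unknown and results vary between laboratories.

That concern applies while conversion is under way. These cells meet B-27 only after induction, when insulin is acceptable and the task is to replace lost numbers.

The customary medium is therefore right. Replate at about 30,000 cells/cm² with 2% standard B-27 and 20 ng/mL FGF2. Expect around 98% purity and four endothelial cells per stem cell seeded, whereas EGM2 tends to give fewer, slightly less pure cells. Confirm the outcome with the scheduled day 5 count and stain.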